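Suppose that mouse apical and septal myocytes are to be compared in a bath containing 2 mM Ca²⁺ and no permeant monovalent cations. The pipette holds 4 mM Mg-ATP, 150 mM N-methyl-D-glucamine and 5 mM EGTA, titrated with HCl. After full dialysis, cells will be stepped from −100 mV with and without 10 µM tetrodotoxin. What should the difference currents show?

One background ion greatly outnumbers the ion under study, an arrangement in which marginal side effects can dominate a measurement. In recordings of this kind, internal Cs⁺ or K⁺ flows out through Na⁺ channels, remains in the tetrodotoxin difference, and can entirely obscure apical Ca²⁺ entry.

That requires an internal cation able to cross the pore. N-methyl-D-glucamine cannot, the other ingredients supply no Cs⁺, K⁺ or Na⁺, and dialysis washes out the cell's own. There is nothing to carry the opposing current.

Expect inward currents in both regions, smaller in apex but with similar voltage dependence. Subtract as usual, divide by capacitance, and read the curves directly as tetrodotoxin-sensitive Ca²⁺ current.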